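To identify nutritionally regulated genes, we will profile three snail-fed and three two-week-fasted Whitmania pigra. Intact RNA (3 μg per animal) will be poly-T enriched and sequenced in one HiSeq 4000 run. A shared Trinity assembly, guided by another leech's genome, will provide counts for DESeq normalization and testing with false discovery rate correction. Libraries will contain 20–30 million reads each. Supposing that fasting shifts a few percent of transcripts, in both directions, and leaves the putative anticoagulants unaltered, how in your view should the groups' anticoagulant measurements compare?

Read counts are relative, so an unchanged transcript could appear to move if feeding induced a few very abundant messages, or if snail RNA in the gut took up part of the fed libraries. DESeq, however, scales libraries by the median ratio across genes. Appreciably displacing that median requires a large, mostly one-directional share of genes to change. A few percent moving both ways falls well short, and reads lost to snail material would mainly reduce effective depth. The same scaling handles the modest range of 20–30 million reads.

Assembly is the other consideration. Anticoagulant genes can diverge quickly, so guidance from another leech's genome may leave some fragmented, merged or missing. Because all six animals are counted against one assembly, those faults apply to both groups. They could limit which anticoagulants are measured, but a false difference would need something more particular, such as merging with a regulated paralogue, which should be uncommon. Intact RNA and a single run likewise leave little room for group-specific capture or sequencing bias.

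The normalized anticoagulant measurements should therefore be similar in fed and fasted leeches, with log fold changes scattered around zero, more widely for weakly expressed transcripts, and generally no significant differences after false discovery rate correction.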